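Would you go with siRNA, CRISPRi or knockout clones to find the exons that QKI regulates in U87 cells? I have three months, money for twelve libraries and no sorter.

I would use siRNA. It gives you RNA within weeks, needs no sorter and leaves little time for adaptation. Knockout cloning could consume all three months, and differences between U87 clones would muddy the result.

1. Spend the first three weeks testing three or four siRNAs against sequence shared by QKI-5, QKI-6 and QKI-7. Start with reverse transfection at 10 nM, using about 5 µl RNAiMAX and 150,000 cells per well of a six-well plate.

2. Check protein at 72 and 96 hours, and keep the best two, aiming for at least 80% loss. Make sure the antibody detects QKI-5, the nuclear isoform responsible for most splicing regulation. RT-PCR of a known target, such as NUMB or ESYT2, shows whether depletion is sufficient before you pay for sequencing.

3. In weeks four and five, run a non-targeting control and both siRNAs separately in four independent transfections, giving twelve libraries. Harvest at matched density, and save protein and spare RNA from each.

4. Request stranded poly(A) libraries with 100 or 150-base paired reads and about 60 million pairs each. Book now, because turnaround can take a month.

5. Compare each siRNA with the control in rMATS. Keep exons that move in the same direction with both, with FDR below 0.05, an inclusion change of at least ten percentage points and around 20 junction reads per sample. Validate about ten by RT-PCR.

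To prioritise direct targets, look for nearby QKI motifs or public CLIP peaks. Binding downstream of an exon generally promotes inclusion, while binding upstream favours skipping.

If knockdown stays below about 70% after the pilot, switch to lentiviral CRISPRi with two guides and antibiotic-selected pools. It would also be my first choice if you already had U87 cells expressing dCas9-KRAB. If residual protein seems to sustain splicing, use a pooled Cas9 knockout harvested after seven to ten days.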